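Two lines of cultured heart cells with equally long beats under electrical pacing might seem to behave alike. Left to beat spontaneously, they can differ, probably because pacing pre-empts a drift in their starting voltage. A procedure applied equally to all samples can still change what is being measured.

Exercise.

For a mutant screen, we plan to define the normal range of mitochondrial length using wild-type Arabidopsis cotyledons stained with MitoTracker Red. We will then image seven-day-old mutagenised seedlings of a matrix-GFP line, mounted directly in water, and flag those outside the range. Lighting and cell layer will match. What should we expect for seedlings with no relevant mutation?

Solution. The standard is obtained by intervening in living cells, so it describes them under that intervention and may not transfer to cells left alone. Staining is the equivalent of pacing, and the GFP seedlings are the freely beating cells. Here, however, the risk is an invented difference.

MitoTracker Red can make Arabidopsis mitochondria look longer than encoded markers do. The evidence is limited, and neither cause nor general size is established. Expect ordinary seedlings to fall towards the short end, with some perhaps flagged as fragmentation mutants.

A dye-based range is not a normal baseline, however reproducible it is. Build the range from the unstained, unmutagenised parent reporter line, using each seedling's median length and the same segmentation as in the screen. Confirm promising mutants with a differently targeted reporter, such as an outer membrane marker.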